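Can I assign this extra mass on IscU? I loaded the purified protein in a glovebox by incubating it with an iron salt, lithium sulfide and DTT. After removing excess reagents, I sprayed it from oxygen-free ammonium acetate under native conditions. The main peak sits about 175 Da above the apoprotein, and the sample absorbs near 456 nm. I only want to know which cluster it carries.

Yes, that mass gain and the absorbance support one [2Fe-2S] cluster. Ammonium acetate becomes a problem when IscS must supply sulfur in the spray solution, because it inhibits the enzyme. Your sulfur came from lithium sulfide, so there was no enzyme to inhibit, and you have no reason to move to formate.

Keep your buffer, exclude oxygen and use gentle source settings. Confirm the mass difference across several charge states. For firmer evidence, repeat the loading with iron-57 and look for a further shift of about 2 Da.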